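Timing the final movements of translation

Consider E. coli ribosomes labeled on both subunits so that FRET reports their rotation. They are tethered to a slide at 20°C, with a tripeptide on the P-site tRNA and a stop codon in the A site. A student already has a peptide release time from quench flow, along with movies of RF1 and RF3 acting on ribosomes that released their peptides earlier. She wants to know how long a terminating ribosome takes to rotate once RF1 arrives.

Adding her two measurements gives a few seconds, roughly ten times too short. A ribosome that has just terminated behaves as though it must undergo slow activation before rotating, and the ribosomes in her movies have already done so. Saturating RF3 does not remove this delay. Hydrolysis and peptide departure, about 0.5 s together, cannot explain it. She must time the first termination directly.

1. Deliver RF1, RF3 and GTP to ribosomes that still carry peptidyl-tRNA. Expect about 30 s from binding to rotation at saturating RF3. Hold the temperature steady, since the wait shrinks to about 1 s at 30°C.

2. Record for six minutes at 10 frames per second to capture both the wait and the brief steps afterward. Aim for dye lifetimes near 300 s. A lifetime equal to the mean wait loses half the events and halves the apparent mean.

3. Leave ribosome recycling factor out of one experiment so that RF1 can return. Analyze first and later bindings separately.

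4. Titrate RF3, including zero, and fit the mean wait:

   τ = 1/ka + (K + [RF3]) / (k0·K + k3·[RF3])

   Here ka is the activation rate, K is the RF3 dissociation constant, and k0 and k3 are the rotation rates without and with bound RF3. Omit 1/ka for later bindings. Because the plateau equals 1/ka + 1/k3, fix k3 (about 3 per second) by timing rotation from the productive binding of labeled RF3, ignoring earlier visits.

5. Confirm that RF1 leaves after rotation at about 0.8 to 1 per second in both classes, and that peptide release is fast. Then measure bulk turnover with excess termination complexes and saturating RF3. Active RF1 divided by the initial release rate should roughly match the plateau.

These are planning values from short peptides and one stop codon. The physical cause of the delay is unknown.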